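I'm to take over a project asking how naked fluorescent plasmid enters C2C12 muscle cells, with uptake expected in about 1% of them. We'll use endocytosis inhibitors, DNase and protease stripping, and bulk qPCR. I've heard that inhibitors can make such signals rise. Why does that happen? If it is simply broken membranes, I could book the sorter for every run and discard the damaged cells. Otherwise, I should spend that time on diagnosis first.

The cause hasn't been established. What is known is that certain inhibitors, differing among cell types, raise stripped signals from a short DNA probe around 5- to 30-fold in tumor cells that seldom take it up. That is enough to make me check plasmids in muscle cells.

Membranes might be damaged. Alternatively, intact cells might import more or degrade less, and sorting would preserve that increase. I can see from the arithmetic that similar entry into a few percent more cells would overwhelm total inhibition, but arithmetic doesn't identify a mechanism.

I therefore choose diagnosis. I'll expose drug-treated and vehicle cells to plasmid together with an impermeant dye, then analyze them by flow. If dye-positive cells account for much plasmid relative to normal uptake, I'll first try smaller doses, substitute drugs or sorting. If they account for little, I'll proceed, except that increased labeling or stripped signal will send me to strip and image dye-negative cells for binding versus entry.

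I'll book the analyzer now, and count any pathway with an unexplained jump as untested.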